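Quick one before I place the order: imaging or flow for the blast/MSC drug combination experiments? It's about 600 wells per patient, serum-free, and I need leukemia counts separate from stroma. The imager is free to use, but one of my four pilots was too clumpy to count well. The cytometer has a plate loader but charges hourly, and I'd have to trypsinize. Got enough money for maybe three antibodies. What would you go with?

I'd go with imaging and keep flow for the clumpy samples. At 600 wells per patient, trypsinizing adds variability, and acquisition could easily take 5 to 10 billed hours.

- For imaging, use a no-wash live-cell DNA stain such as CyQUANT Direct, or Hoechst at about 1 µg/mL with propidium iodide. Separate blasts from MSCs by nuclear size and brightness, with stroma-only wells to check the classifier.
- To reduce clumping, treat thawed cells with DNase I at 100 µg/mL for 15 minutes in magnesium-containing medium, wash, and pass through a 40 µm strainer. If clusters form later on intact stroma, try halving the blast density.
- Check the clumpy pilot for holes in the stroma, since blasts added in fresh medium can detach it into mixed clumps. If so, routinely suspend blasts in your serum-free medium conditioned on spare MSCs for three days and freshly centrifuged, adding one volume to two already in the well. This may reduce detachment, so compare it with fresh medium on a few samples.
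- For flow, buy CD45, CD90 to exclude MSCs, and one blast marker (CD19 for B-ALL, CD7 for T-ALL or CD33 for AML). Blasts can be CD45 dim or negative, so don't gate on that alone. Leave a little money for counting beads and a viability dye, and pool the supernatant with the trypsinized cells.

Look at each patient's wells just before dosing. If they're too clumped to segment, move that sample to flow with a smaller combination matrix, keeping its controls on the same readout. Before the first full screen, run 20 to 30 matched wells both ways, including some with strong killing, to confirm that the counts agree.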